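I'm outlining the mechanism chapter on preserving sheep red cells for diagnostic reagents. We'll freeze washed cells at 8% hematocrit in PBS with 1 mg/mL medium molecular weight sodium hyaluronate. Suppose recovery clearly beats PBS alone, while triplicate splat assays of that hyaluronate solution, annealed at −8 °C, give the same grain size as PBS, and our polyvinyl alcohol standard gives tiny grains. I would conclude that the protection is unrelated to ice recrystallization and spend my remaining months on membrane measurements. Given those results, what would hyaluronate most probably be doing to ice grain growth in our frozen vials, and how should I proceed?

The tiny polyvinyl alcohol grains show that the assay can detect inhibition, and PBS supplies the liquid channels needed for a fair test. Hyaluronate alone is therefore unlikely to be a potent inhibitor. However, the splats lack something the vials contain, namely the red cells, so it matters whether 8% hematocrit is negligible once ice forms.

At −8 °C, isotonic saline concentrates roughly fourteenfold, leaving only about 7% of its water liquid. Hyaluronate reaches around 14 mg/mL, and the cells crowd into the same channels. Even after osmotic shrinkage, they could occupy a third or more of the unfrozen space. The splat already includes the concentrated polymer, so its viscosity alone is evidently insufficient. What remains untested is its action on crowded cells. Nonadsorbing polymers can drive cells together by depletion attraction, and although sheep cells aggregate poorly in plasma, these concentrations are far more forcing. A jammed network of cells and polymer could resist the movement of grain boundaries where neither component does alone.

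Membrane stabilization could also improve recovery, but recovery cannot distinguish the two mechanisms. The better working expectation is that hyaluronate slows grain growth in the vials indirectly, through the cells. This is a physical inference held with only moderate confidence, but it is enough to make the proposed exclusion unsafe.

Before committing the remaining months, repeat the splats at 8% hematocrit with and without hyaluronate, alongside the two cell-free solutions, following grain size over time. Because unprotected cells will lyse more and released protein could itself alter growth, include a matched hemolysate control. If growth slows specifically when cells and hyaluronate are together, build the chapter around that cooperative effect. If it remains unchanged, the membrane measurements become the justified next step.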